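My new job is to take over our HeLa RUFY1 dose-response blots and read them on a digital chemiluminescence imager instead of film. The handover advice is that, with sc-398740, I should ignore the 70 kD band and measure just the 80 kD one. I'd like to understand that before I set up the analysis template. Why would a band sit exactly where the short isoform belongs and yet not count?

It doesn't count because it survives RUFY1 knockdown in HeLa, so it comes mainly from something other than RUFY1. Antibodies can bind unrelated proteins of similar size, which is the likely explanation. What this one binds is unsettled, as is whether the short isoform contributes a trace. I don't need those answers to avoid the band. A camera records it just as film does, and including constant background would flatten my dose-response curve. I'll give the template one RUFY1 box per lane, at 80 kD, and name the output "long-isoform RUFY1."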